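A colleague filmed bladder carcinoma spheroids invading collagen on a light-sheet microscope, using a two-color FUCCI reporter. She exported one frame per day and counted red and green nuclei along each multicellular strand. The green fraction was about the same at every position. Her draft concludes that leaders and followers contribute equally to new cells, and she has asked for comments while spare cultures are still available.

Separate S from G2 first. Green pools them, so a flat profile can conceal cells replicating DNA at the rear, then advancing during G2 to divide in front. Pulse the spare cultures with EdU and stain for cyclin B1 and phospho-histone H3. At each rank from the tip, divide the G2 fraction (cytoplasmic cyclin B1, no phospho-histone H3) by the EdU fraction. A tipward rise suggests drift. Labs disagree on how general this is, so count divisions per cell-hour by position in the movies before claiming equal contributions.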